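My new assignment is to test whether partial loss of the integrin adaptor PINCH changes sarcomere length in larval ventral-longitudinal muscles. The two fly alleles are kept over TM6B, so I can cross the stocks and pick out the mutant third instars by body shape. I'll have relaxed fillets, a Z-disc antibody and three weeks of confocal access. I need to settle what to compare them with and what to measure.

Most people would reach for same-stage siblings from the vial. Mine carry Tubby, which shortens sarcomeres, so I'll raise a separate, age-matched control without it.

That still leaves size. Smaller larvae generally have shorter sarcomeres, and I'd be surprised if third instars were an exception, though labs' results conflict enough that I must look for myself. I'll fillet around 20 controls, little to big, with the same pinning, and fit sarcomere length to fibre length in VL1. Slope times the mutant–control gap in mean fibre length tells me what size might explain.

If that's substantial, a common 400–500 µm range is a reasonable start, provided the residual gap predicts little. But an attachment mutant may change fibre length directly. In that case I'll first try it as a covariate and show both analyses, because the correction is of unknown reliability and could absorb a true sarcomere effect.

I'll also check for sluggish crawling, as reduced contraction lengthens sarcomeres.

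Week one goes to the control curve, and I'll drop the length correction only if size plainly contributes next to nothing.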